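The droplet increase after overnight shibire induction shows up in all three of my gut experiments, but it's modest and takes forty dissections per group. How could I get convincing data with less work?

Try a shorter induction, around six hours. With dominant-negative shibire, large droplets fill most of the posterior midgut by then but are largely gone by 24 hours, possibly because lipid uptake also fails. By morning you are probably measuring the tail of a much larger effect, and doubling the effect at the same scatter cuts the dissections about fourfold.

The peak may vary with stage and diet, so run one pilot at 0, 3, 6, 9 and 16 hours, with six to eight guts each and shifted driver controls at 6 and 16 hours. Stagger the shifts so that everything is dissected together as feeding larvae of your usual stage. Use prewarmed food or a water bath, since vials warm slowly in air, and add blue dye to a sibling vial to check feeding. Take the earliest time with heavy loading, and only go longer if droplets are clearly still climbing at 16 hours.

Then reduce the scatter. Use four-hour egg collections, equal larval density and one food batch. Droplets vary greatly along the midgut, so always image the same posterior region, located by a landmark, with fixed settings. Measure droplet area as a fraction of tissue area with a Fiji macro, taking one value per gut. You can also save handling by inverting larvae, fixing and staining them in bulk, and freeing the guts only when mounting.

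If the effect stays modest, switch to flip-out clones expressing dominant-negative shibire, where neighbouring cells provide a control within each gut. This takes a new cross but removes most of the variation between animals. A triglyceride kit on pooled guts saves imaging, but you still have to dissect, and it can dilute a regional effect.

Your three experiments already count as evidence, so plot them as paired experiment means. With a stronger time point, I'd plan on about ten guts per group in three fresh crosses, scored blind.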